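Dear student,

One serine in an artificial linker can mislead a crystallographer. An enzyme supplied to put phosphate on a tethered peptide probably puts it on that serine too. The linker can then lie backwards in the partner protein's groove, where a blurry map lets it pass for the peptide.

Microscopists have similar trouble when they digest one labelled DNA strand and probe the survivor. Strongly acidic fixative gives signal even in unlabelled fly tissue, probably by breaking either strand. In both cases, the preparation seems to manufacture something resembling the target.

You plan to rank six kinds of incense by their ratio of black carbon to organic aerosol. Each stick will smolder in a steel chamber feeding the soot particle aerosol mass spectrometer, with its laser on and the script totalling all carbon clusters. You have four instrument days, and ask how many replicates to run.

Your measurement also treats susceptible material harshly, and anything it manufactures will recur in every replicate. Read laser for enzyme or acid, and organics for linker or DNA. In smoldering forest fuels, probably through charring, C₅⁺ and larger clusters inflate black carbon about tenfold. I suspect incense does likewise, so you might rank readiness to char.

Spend the first day checking. Calculate black carbon from C₁⁺–C₄⁺ alone, calibrated on those ions, and divide by laser-on organics. Collect filters alongside for thermal-optical analysis. If I'm right, only the restricted ratio should match them. Then set your replicate number from the scatter in the ratio that matches.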